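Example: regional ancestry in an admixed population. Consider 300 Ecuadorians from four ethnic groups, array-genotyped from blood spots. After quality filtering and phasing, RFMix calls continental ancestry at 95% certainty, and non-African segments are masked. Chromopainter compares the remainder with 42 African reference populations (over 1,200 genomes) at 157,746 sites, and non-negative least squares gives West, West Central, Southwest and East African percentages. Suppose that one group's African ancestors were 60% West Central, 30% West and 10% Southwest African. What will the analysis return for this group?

The three contributing regions are close genetic relatives, partly because the Bantu expansion carried related haplotypes across much of Africa within the last few thousand years. A segment inherited from a West Central African ancestor will therefore sometimes find its best match in a West or Southwest African genome. Could that happen often enough to distort the percentages?

It would if each best match were simply counted as ancestry, but the least-squares step allows for this sharing. The reference populations are painted too, giving each a profile of how much it copies from all the others. The Ecuadorian profile is then fitted as a mixture of those profiles, with the usual cross-matching already built in. For the fit to go badly wrong, whole regions would need nearly indistinguishable profiles, or a major source would need to lack any close relative in the panel.

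Neither is likely here. Forty-two populations and over 1,200 genomes give broad coverage, and about 158,000 sites provide roughly one marker per 20 kb, enough to capture regional haplotype differences. The populations most easily confused are close neighbours, usually within one region, and those swaps cancel when their contributions are summed. Masking reduces the sequence available from each person, but admixture within the last five centuries leaves tracts typically many megabases long, each carrying hundreds of markers. Averaging across the group reduces the noise further. The remaining leakage between regions might amount to several percentage points, as a rough estimate, which is small beside the gaps of 20 and 30 points between the components.

The analysis will return approximately 60% West Central, 30% West and 10% Southwest African ancestry, with East African at or near zero. These are shares of the group's African ancestry, and they correctly identify West Central Africa as its main source.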